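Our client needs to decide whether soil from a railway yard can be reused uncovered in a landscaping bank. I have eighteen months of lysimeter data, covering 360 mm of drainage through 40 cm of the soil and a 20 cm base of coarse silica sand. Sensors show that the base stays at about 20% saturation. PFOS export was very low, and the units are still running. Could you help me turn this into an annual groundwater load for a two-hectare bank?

Correct the source term before scaling up, because your bottles may greatly understate what the soil released. At 20% saturation, the base holds PFOS on air-water interfaces.

First, estimate the drainage required to cross it as thickness × (water content + KA). With an interfacial partition coefficient K of 0.15 cm and an interfacial area A near 43 cm⁻¹, this is about 65 mm per centimetre, or 1,300 mm. You have collected under a third of that. K is poorly constrained, and values of 0.03–0.6 cm give roughly 270–5,200 mm, so calculation alone cannot supply a correction.

Second, and most importantly, take a unit apart and extract the whole base with its pore water. Add that PFOS to the leachate total, and check the balance against the remaining soil. Divide the sum by the lysimeter area in square metres and by 1.5 years, then multiply by 20,000 m². This estimates the annual load leaving a comparable soil layer, which your groundwater model should take as input.

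Third, keep the other units running and model their bases explicitly. Build any replacements without sand, and check them against bromide under slow, unsaturated flow. Hold the reuse decision until the extracts are analysed.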